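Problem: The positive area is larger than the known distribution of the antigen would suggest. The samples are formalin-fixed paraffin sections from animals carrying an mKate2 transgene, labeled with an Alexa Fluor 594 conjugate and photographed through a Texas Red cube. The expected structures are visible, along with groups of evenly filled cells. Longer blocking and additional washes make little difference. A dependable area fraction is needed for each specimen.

Likely cause: The transgene product is still fluorescent. Fixation, embedding and wax removal do not reliably extinguish mKate2, and it needs neither retrieval nor immunolabeling to show. Its excitation and emission peaks, about 588 and 633 nm, lie near the dye's 590 and 617 nm, so both contribute area.

Test: Take a spare section through dewaxing and rehydration, then coverslip with DAPI alone. Do likewise for a nontransgenic specimen with the same disease state and processing. Record all channels with fixed exposure and display settings. If the expected cells light up only in the transgenic specimen, attribute them to mKate2. Always run this test, because retention has not been quantified, and long fixation, decalcification or heat retrieval could lower it.

Remedy: Label new sections with Alexa Fluor 647, or Alexa Fluor 488 if green background allows. Derive the cutoff from the controls, verify that reporter alone contributes almost no area, and confirm staining specificity in nontransgenic tissue. Raising the cutoff on the old images would discard real staining along with similarly bright reporter.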